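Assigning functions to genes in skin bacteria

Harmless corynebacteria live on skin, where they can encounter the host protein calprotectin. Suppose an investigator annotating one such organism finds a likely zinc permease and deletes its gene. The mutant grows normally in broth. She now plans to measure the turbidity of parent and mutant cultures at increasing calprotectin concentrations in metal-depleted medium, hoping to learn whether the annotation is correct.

Conventionally, zinc and manganese are both kept scarce, but calprotectin then withholds both. Manganese starvation can slow the parent enough to conceal the mutant's defect. The principal series should therefore contain about 25 µM manganese and no added zinc. Manganese must exceed the protein's capacity, which in µM is the highest dose in µg/mL divided by 24. An uptake mutant should now trail its parent and recover when zinc is supplied. Because laboratories report mixed results, test this expectation, and the organism's manganese tolerance, in a small preliminary run.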